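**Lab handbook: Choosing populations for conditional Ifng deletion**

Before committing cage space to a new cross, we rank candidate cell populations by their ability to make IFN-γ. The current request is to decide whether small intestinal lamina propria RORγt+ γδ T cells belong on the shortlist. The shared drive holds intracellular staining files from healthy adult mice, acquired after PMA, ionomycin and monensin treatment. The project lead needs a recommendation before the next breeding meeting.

1. **Do not exclude the population using the existing files.** These cells make almost no IFN-γ after PMA/ionomycin alone or anti-CD3 alone, so they would rank low despite being capable producers.

2. **Split fresh preparations four ways.** Assign wells to monensin alone, PMA/ionomycin with monensin, full stimulation with IL-23 priming, and full stimulation with IL-12 priming. Paired wells separate stimulus effects from differences between mice. Use complete medium at 37°C and treat all doses as final concentrations.

3. **Prime the deciding well with mouse IL-23 at 40 ng/mL for 3 hours, without a transport inhibitor.** This step matters most. IL-12 elicits a similar frequency of IFN-γ single producers but fewer IL-17A/IFN-γ double producers, which lowers the total and could change the ranking. The evidence for this difference is thin, so measure it by giving the comparison well 20 ng/mL IL-12 for the same period.

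4. **Stimulate for another 3.5 hours.** Add PMA at 50 ng/mL, ionomycin at 750 ng/mL and monensin (GolgiStop) at 1 µL/mL. The background well receives only monensin, which traps cytokine inside cells.

5. **Wash in cold PBS and stain.** Follow viability and surface staining with intracellular RORγt, IFN-γ and IL-17A, so that both kinds of producer can be counted.

6. **Calculate capacity.** Use 100 × (IFN-γ+IL-17A+ cells + IFN-γ+IL-17A− cells) / live RORγt+ γδ T cells. Subtract the monensin-only percentage to remove background.

7. **Investigate a negative before accepting it.** Check IL-23 activity and Tbet expression, because the response requires Tbet. IL-17A confirms activation but does not show that priming worked.

8. **Base the recommendation on the IL-23 well.** List both subsets and the stimulus. A clear response supports keeping the population on the shortlist, although it establishes inducible capacity and does not measure secretion in the animal.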